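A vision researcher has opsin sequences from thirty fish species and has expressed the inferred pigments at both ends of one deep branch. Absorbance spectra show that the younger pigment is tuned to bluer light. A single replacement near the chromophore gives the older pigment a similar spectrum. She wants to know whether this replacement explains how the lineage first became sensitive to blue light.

Thirty tips supply all the evidence for timing. Suppose several nested clades gained the residue separately, and only they were sampled. One early gain then explains the alignment most economically, so reconstruction backdates it. Absorbance depends on the protein, whatever the residue's age, so the mutant still works.

Distinguishing these histories therefore requires the missing relatives. Sample each lineage densely, especially its early offshoots, add close outgroups, and re-infer the tree and ancestors. Credit the replacement historically only if it stays on that branch and shifts the revised older pigment.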